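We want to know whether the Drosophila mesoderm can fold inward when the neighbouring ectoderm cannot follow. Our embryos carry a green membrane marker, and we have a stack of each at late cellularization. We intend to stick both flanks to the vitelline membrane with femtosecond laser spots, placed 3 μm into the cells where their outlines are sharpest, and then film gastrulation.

Work backward from what keeps a cell still in the movie. The vitelline membrane is stationary, so a cell stays put while its bond to that membrane withstands the mesoderm's pull. The laser acts at its focus, presumably fusing the materials there. A focus 2–5 μm into the cells largely misses the contact between them, giving a bond that resists briefly, then breaks and lets movement resume.

It follows that you should abandon the sharpest plane and put each spot where epithelium meets vitelline membrane. Then track both flanks throughout invagination to confirm that they stay attached.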